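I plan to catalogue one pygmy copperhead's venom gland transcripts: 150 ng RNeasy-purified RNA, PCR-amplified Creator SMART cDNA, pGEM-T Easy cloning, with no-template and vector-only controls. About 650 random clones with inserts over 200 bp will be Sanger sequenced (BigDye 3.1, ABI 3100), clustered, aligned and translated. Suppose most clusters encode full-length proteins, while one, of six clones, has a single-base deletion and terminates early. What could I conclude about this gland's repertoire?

The deletion could come from the snake or from the processing, and neither blank tests sequence fidelity. RNeasy's guanidinium, ethanol and silica lose small RNAs but do not remove internal bases. BigDye chemistry and capillary separation can produce miscalls, but six clean traces make that improbable. The copying and cloning steps need closer attention.

Reverse transcriptase or PCR polymerase could drop a base once, with amplification producing six descendants. However, 150 ng of total RNA contains roughly a billion mRNA molecules, and even inefficient conversion leaves millions of founders. Six of 650 clones is nearly 1% of the library, far more than one erroneous founder should contribute. An artefact would need to recur at the same position, which is plausible mainly in a long homopolymer. Such slippage would usually leave many intact versions of the same sequence too.

The vector also does more than carry DNA. Its lac promoter can express inserts, so bacteria might favour a disabled toxin over an intact one. That requires suitable orientation, translation and toxicity, and would generally recover assorted inactivating mutations. A brief recovery after transformation is also unlikely to yield six picked siblings of one mutant.

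Finally, PCR and TA ligation favour shorter inserts, so clone counts only approximate abundance and long transcripts may be underrepresented. Even without bias, 650 clones give about 95% detection only for transcripts making up roughly 0.5% of the library.

The supported conclusion is that the commonly recovered transcripts in this gland mostly encode intact proteins, alongside one probably genuine frameshifted transcript predicting a truncated product. If the deletion lies in a long single-base run, confirmation from genomic DNA becomes important. The data do not distinguish a variant allele from a transcribed pseudogene, show that the shortened protein reaches the venom, or establish the repertoire of the species.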